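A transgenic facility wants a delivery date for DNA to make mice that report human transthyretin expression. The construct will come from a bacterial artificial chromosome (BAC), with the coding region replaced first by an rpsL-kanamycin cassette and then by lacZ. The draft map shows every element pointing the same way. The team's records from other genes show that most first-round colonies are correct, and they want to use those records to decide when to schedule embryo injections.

Begin with what must happen for a usable clone to appear. The cassette must recombine correctly, and the resulting BAC must survive many bacterial divisions. Therefore:

Expected usable clones = colonies screened × fraction correctly recombined × fraction of those remaining stable.

Forecasting from other genes assumes that the last factor carries over. Yet it can depend on cassette orientation. Having its own promoter lets the cassette express its markers either way, but guarantees nothing about stability, and its later removal cannot rescue an intermediate already lost. If that factor is near zero, screening more colonies gains almost nothing.

At human transthyretin, the gene's direction gives no stable intermediate and the opposite direction works. It follows that the team should reverse the cassette by exchanging the primers' cassette-binding segments, leaving the homology arms in place and lacZ facing forward. They should schedule injections only after a retransformed, regrown intermediate keeps its digest and streptomycin sensitivity.

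The evidence comes from one locus and supplies no success rate, so untested genes call for building both orientations.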